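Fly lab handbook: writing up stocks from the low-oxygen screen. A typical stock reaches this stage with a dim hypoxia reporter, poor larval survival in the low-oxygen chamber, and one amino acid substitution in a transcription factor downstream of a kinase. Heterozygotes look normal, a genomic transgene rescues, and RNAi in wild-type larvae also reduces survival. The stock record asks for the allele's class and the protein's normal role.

Enter "recessive missense" for now. A factor that signaling converts from repressor to activator can jam in its repressing state and give all these results. Wild-type protein may outcompete it, while RNAi harms survival by preventing induction.

1. **Drive RNAi in the mutant stock itself.** Include wild type and control hairpins, and verify depletion. A brighter reporter means the mutant protein was holding expression down.
2. **Score survival separately.** Expect recovery only toward the null level, since depleted larvae still cannot induce targets.
3. **Obtain two independent nulls.** If mutant homozygotes and mutant/null larvae are both worse than null homozygotes, the product has a harmful activity.
4. **Measure endogenous targets in nulls and wild type, in air and low oxygen.** Lost induction shows a positive role. Normal expression in air leaves repression possible, because resting signaling may relieve it.
5. **Cross the null into the kinase null.** Recovery of low basal expression indicates repression without signaling. Restoring the factor should reverse this.

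Record loss of function if the allele is never worse than the null and effective knockdown does not revert it.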